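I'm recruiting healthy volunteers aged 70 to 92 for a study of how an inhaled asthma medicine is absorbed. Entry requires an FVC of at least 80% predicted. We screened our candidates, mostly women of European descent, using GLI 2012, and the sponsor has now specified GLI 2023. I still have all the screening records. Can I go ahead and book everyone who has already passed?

Rescore them first, using old percent predicted × old prediction / new prediction, because your oldest borderline candidates may now fail. At average height, GLI 2023 expects more FVC than even the 2012 European equation after roughly 78 in women and 91 in men. Taller people cross earlier.

A refitted pooled reference need not stay between its predecessors. This one weighted each ancestry group identically across ages, and seems to have built the changing ancestry mix into its age curve. Recheck your younger near misses too, since some may now qualify.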